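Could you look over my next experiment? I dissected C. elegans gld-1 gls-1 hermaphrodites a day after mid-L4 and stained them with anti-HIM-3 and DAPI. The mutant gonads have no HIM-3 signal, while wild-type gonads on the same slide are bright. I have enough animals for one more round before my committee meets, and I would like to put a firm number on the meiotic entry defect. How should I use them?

Use them to test whether there is an entry defect at all. Germ cells of this genotype can enter meiosis with undetectable HIM-3, because losing RNA regulators can remove a marker's signal without stopping the event it reports. Your bright wild type shows only that the antibody works.

Stain animals of the same age with phospho-specific anti-SUN-1, anti-REC-8 and DAPI. Include wild type, use gld-3 nos-3 as the negative control, and check mutant penetration with GLH-2.

Starting distally, find where nucleoplasmic REC-8 fades strongly and nuclei turn crescent-shaped. Score a gonad positive when the nuclei beyond have phospho-SUN-1 around their envelopes. Disregard lone stained nuclei, which may be mitotic, and do not insist on pachytene. Score it negative only if REC-8 stays nucleoplasmic throughout and both crescents and meiotic staining are missing.

Give your committee the positive fraction and the markers behind it. Your apparent block could become entry in essentially every gonad. This behavior is documented for only one allele combination, however, so let agreement among your three readouts decide.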